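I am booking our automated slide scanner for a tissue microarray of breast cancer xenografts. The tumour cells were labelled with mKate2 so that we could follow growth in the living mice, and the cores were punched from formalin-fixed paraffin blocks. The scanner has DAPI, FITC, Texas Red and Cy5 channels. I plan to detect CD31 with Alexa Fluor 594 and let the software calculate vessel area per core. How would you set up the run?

I would put CD31 in the Cy5 channel and reserve Texas Red for the tumour cells. The label you followed in living mice can still fluoresce after formalin, wax and dewaxing, without antibody detection. mKate2 excites and emits near 588 and 633 nm, against 590 and 617 nm for Alexa Fluor 594, so the scanner would record them together.

The software would return vessel area plus bright tumour area, minus any overlap. Vessels occupy little of a core and tumour cells occupy much of it, so the overestimate could be severalfold.

1. Before ordering a secondary, cut a spare array section and a section of an unlabelled xenograft with the same treatment and processing. Dewax, rehydrate and coverslip both with DAPI only.
2. Scan all four channels. Disable automatic exposure and per-core contrast scaling, which would spoil the comparison.
3. Look for filled tumour cell bodies that are brighter in Texas Red than their unlabelled counterparts. Inspect cores from every donor block, since expression and fixation may vary.
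4. Examine Cy5, using excitation near 640 nm, for reporter bleed-through. If it is clean, use Alexa Fluor 647. Otherwise consider Alexa Fluor 488, provided that green background is tolerable.
5. Confirm specific vessel staining on the unlabelled tumour, and then stain the array.
6. Fix the detection threshold using the control scans. Run the analysis on the DAPI-only array, which should yield next to no vessel area, before scoring the stained one.

If an array has already received the 594 dye, cut another. Digitally removing tumour cells risks erasing the capillaries between them, and no cutoff distinguishes signals of comparable intensity.

I cannot predict how bright your cores will be. Survival has been seen in mouse airway but not quantified, and extended fixation or heat retrieval might dim it. Let your control scans decide whether Texas Red is usable.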